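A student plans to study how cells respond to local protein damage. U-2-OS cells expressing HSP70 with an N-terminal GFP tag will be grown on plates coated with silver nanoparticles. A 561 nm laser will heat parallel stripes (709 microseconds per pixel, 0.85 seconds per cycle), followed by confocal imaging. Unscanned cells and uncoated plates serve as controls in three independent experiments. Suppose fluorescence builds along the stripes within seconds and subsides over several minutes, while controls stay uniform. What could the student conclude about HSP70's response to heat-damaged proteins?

Silver nanoparticles absorb the laser light and release it as heat, unfolding proteins in the adjacent part of the cell. HSP70 binds the hydrophobic segments that unfolding exposes, and it diffuses quickly enough to gather within seconds. That is far too soon for new synthesis, so the signal would represent redistribution of existing chaperone.

One concern is that GFP-HSP70 might itself be denatured or trapped in the stripes. To explain the result, this would have to capture a substantial amount of protein, leave it fluorescent and then release it within minutes. GFP is unusually heat-stable and goes dark when it unfolds, while coagulated material would tend to persist. Heat also dissipates from such a small region in well under a second, leaving little opportunity for further denaturation after scanning. Some fusion protein may be caught, but a buildup followed by clearance fits ordinary chaperone binding and release much better. Free GFP and a substrate-binding mutant would sharpen the mechanistic claim, although the basic reading does not depend on them.

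The stripes could also be an optical effect of the laser. However, GFP barely absorbs at 561 nm, bleaching would produce dark stripes, and a permanent change to the coating would not fade over minutes. Uniform fluorescence on scanned, uncoated plates shows that the light alone is insufficient, and unscanned cells show that contact with silver is insufficient.

The student could reasonably conclude that HSP70 is recruited within seconds to sites of local heat damage and disperses over several minutes, consistent with its recognition and processing of unfolded proteins. The rise and decay of stripe intensity, relative to neighbouring unheated regions, would describe those kinetics. The decline alone would not establish whether the damaged proteins were refolded, moved elsewhere or degraded.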